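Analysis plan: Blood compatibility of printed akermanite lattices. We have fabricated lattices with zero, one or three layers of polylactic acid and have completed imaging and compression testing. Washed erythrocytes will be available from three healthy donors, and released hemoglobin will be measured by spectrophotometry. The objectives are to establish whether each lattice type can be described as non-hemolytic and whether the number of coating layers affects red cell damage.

The primary outcome will be hemolysis at 24 hours, with hemolysis at one hour reported beside it. Akermanite continues to exchange ions with its medium long after a customary short assay ends. All three types could therefore pass early and still differ severalfold after a day.

For each donor, lattice type and time, we will prepare three separate tubes at 37 °C. The provisional loading is 90 mg of lattice in 0.9 mL of 1% erythrocytes in sterile phosphate-buffered saline. Every donor and time will have dedicated saline and water-lysed controls, along with cell-free blanks for each lattice type, because spontaneous lysis and particle shedding increase overnight.

The analysis will proceed in this order.

1. Cells will be pelleted and supernatants centrifuged a second time. Corrected absorbance, A, will equal the reading at 541 nm minus that at 700 nm, minus the same difference for the matching blank.
2. Hemolysis (%) will equal 100 × (A_lattice − A_saline)/(A_water − A_saline), using controls from that donor and time.
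3. Triplicates will be averaged, and coating levels will be compared within donors at 24 hours. Agreement at one hour will not count as evidence that coating has no effect.
4. Values will be shown against the conventional limits of below 2% for non-hemolytic and above 5% for hemolytic, which were devised for short incubations. Any classification will state its time.

Runs with appreciable overnight lysis in saline will be repeated with fresher cells. If all types approach total lysis, loading will be reduced. We will record supernatant pH and incubate lattices with dilute lysate for 24 hours to detect hemoglobin loss that could imitate protection.

Prior evidence is scant, and the onset and mechanism of late lysis are unsettled. If the two times disagree, we will add 3-hour and 8-hour tubes. Because closed, plasma-free tubes probably amplify damage, late lysis will prompt further testing and will not be presented as proof of harm in patients.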